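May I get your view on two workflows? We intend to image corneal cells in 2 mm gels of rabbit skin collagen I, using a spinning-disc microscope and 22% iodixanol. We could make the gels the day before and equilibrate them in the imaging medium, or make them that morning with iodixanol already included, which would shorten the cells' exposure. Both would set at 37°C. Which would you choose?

The second workflow asks molecules to assemble in the company of an additive that outweighs them many times over. Under those odds, interactions that are individually trivial can hold up the whole process. Nor does tolerance by cells clear such an additive. A strong phosphate buffer in which bacteria grow happily can greatly intensify their inhibition by organic acids, perhaps because it raises ionic strength.

In your dish, the combination to worry about is iodixanol with unassembled collagen. I suspect that the morning mixture would remain fluid, and you might wrongly write off rabbit collagen as a poor scaffold.

I'd take the first route. Iodixanol can stop bovine collagen I from gelling at a mere 3%, with gelation restored by dialysis. That evidence is slim and doesn't cover rabbit collagen or finished fibrils, so start with three cell-free samples, one untreated, one soaked after setting and one premixed. Judge them by tilting or rheometry, as a matched gel can look clear. Failure of the premix alone would implicate iodixanol.

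If the soaked sample holds, set your cell-laden gels without iodixanol for 30–60 minutes. Then give them two or three changes of isotonic iodixanol medium, budget about four hours for equilibration, check viability, and keep iodixanol in the bath while you image.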